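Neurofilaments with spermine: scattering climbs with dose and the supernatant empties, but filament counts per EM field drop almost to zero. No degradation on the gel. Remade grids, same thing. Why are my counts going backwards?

Spermine is most likely bundling your filaments. Polycations draw their negatively charged sidearms together, so scattering rises and the protein pellets, while thousands of filaments end up in a few clumps that random fields miss. Clumps may also settle in the tube or leave during blotting, and remaking the grids would reproduce both losses. Amorphous aggregation is the less likely alternative.

I'd check in this order:

1. Mix filaments and spermine directly on a slide, so clumps can't be lost in transfer. Add a coverslip and look, without washing, by differential interference contrast, phase contrast or dark field, alongside a no-spermine control. That control may look empty, as single filaments are too thin to resolve. Ropes support bundling, although compact lumps could still be tangled filaments.
2. Scan your existing grids at very low magnification, including beside the bars, and inspect the edges of dark masses for filaments about 10 nm wide.
3. Resuspend a pellet in spermine-free buffer with an extra 150 to 300 mM salt. If single filaments return, electrostatic bundling is the likely explanation.
4. Make grids at doses where scattering first rises. Mix with a cut tip, let the drop settle on the carbon for a few minutes, and blot gently with minimal washing.

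If the clumps remain too thick to interpret, fix and thin-section the pellet. For the dose curve, replace counts with the fraction pelleted at low speed, around 10,000 × g for ten minutes, checking that untreated filaments stay in the supernatant.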